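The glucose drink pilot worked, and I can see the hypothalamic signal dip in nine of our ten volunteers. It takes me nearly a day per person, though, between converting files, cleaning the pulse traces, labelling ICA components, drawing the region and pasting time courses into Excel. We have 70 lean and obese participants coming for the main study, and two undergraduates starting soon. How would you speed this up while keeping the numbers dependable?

I would script the whole chain and have the undergraduates check its output, which should cut routine hands-on time to under an hour per person.

Convert with dcm2bids, preprocess with fMRIPrep, and process pulse traces with PhysIO, inspecting only the doubtful beats. Use FreeSurfer's hypothalamic subunit segmentation on the T1 for your primary masks, then use Nilearn to write time courses and percent change from baseline into one CSV. If you acquire only a slice or narrow slab, use a simple FSL script for preprocessing instead.

For ICA, first see whether physiological and motion regressors let you drop it. If not, train FIX on your pilot labels, testing on each person left out in turn, as ten is a small training set. Watch the defaults, because high-pass filtering, detrending and fMRIPrep's cosine regressors can remove your slow glucose dip.

Rerun all ten pilots and compare dip size and timing with your manual results, then freeze the settings before looking at group differences. Have both students check those same ten against a short list covering alignment, signal dropout, ventricle overlap and motion, and use coded IDs for the main study. Set exclusion rules now, since motion often rises with BMI and could masquerade as a group effect.

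Even if the pilots agree, the outline of such a small region may affect lean and obese participants differently. Repeat the extraction changing only the mask, using a common atlas and, if time allows, blinded tracings. If the group difference changes direction or size substantially, report it as dependent on the method.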